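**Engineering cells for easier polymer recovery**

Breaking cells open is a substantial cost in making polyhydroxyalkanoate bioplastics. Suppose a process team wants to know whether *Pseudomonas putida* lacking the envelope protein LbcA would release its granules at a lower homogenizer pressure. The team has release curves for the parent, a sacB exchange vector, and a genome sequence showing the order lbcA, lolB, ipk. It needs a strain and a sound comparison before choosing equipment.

The customary first move is an unmarked in-frame deletion, but preserving the frame does not guarantee expression of later genes. The lost DNA may hold a promoter or stabilize the transcript, and sparing a few dozen terminal codons may not help. Because lolB and ipk are essential, the team could recover only wild type and wrongly abandon its target.

A better route runs as follows.

1. Review the neighbors and any precedent in relatives. In *P. aeruginosa*, this position is known to accept a gentamicin cassette only in the operon's direction, while an in-frame allele has proved unobtainable. Let that outweigh a preference for unmarked strains. Where precedent is lacking, build both designs from the same arms.
2. Put aacC1 in place of the coding region, reading toward lolB.
3. Supply the cassette's own promoter and allow no terminator after it. Omega interposons are unsuitable because they block transcription.
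4. Retain the ribosome-binding site and start codon of lolB, together with any overlap between the genes.
5. Counterselect in the presence of gentamicin. Single crossovers are resistant too, so demonstrate loss of the backbone and all intact target copies.
6. Carry the cassette into the final strain, since removing it takes away a promoter the cells may need.
7. If no mutant appears, express lolB and ipk from another site and repeat before declaring lbcA essential.
8. Compare downstream transcripts with the parent's, then measure granule release in the parent, the mutant, and the mutant carrying lbcA alone in trans. LolB also helps build the envelope, so credit easier breakage to LbcA loss only if complementation reverses it.

The precedent is qualitative and confined to one strain. Its promoter explanation is untested, and its application to *P. putida* is an inference. In-frame alleles remain preferable wherever they are recoverable and leave downstream expression normal.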